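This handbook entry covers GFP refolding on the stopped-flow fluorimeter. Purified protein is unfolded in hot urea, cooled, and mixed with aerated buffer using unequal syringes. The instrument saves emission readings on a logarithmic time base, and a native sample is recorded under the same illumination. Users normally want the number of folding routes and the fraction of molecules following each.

The customary analysis assigns every exponential to a folding route, which can create a route that does not exist. Typically 10–20% of recovery appears to be immature protein completing its chromophore, however fast the mixing.

1. Extend acquisition to about three hours for GFP, because maturation proceeds near 0.02 min⁻¹. Correct against the native trace, since bleaching distorts slow phases.
2. Unfold another aliquot with 5 mM dithionite and dilute it 100-fold by hand into aerated buffer, matching the final conditions. Fit one exponential to obtain the reoxidation rate, kmat. Repeat for every variant, because their rates differ widely.
3. Fit the ordinary trace to three rising exponentials, retaining the third only if supported. Leave k3 free so that the comparison is independent.
4. If k3 equals kmat within error, divide A1 and A2 by their sum to obtain folding fractions, because A3 is then attributed to maturation. Otherwise, investigate aggregation and trapped intermediates.
5. Where practical, repeat with deoxygenated solutions. Matching rates are indirect evidence, and an oxidation-limited phase should be suppressed.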